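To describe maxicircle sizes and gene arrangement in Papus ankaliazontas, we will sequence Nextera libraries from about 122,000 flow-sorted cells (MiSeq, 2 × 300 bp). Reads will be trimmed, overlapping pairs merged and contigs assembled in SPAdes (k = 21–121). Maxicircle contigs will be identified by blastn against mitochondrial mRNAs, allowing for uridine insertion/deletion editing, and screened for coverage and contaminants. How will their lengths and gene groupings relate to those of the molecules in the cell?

SPAdes joins reads through shared sequence and can resolve a repeat only when reads or pairs span it, which here means several hundred bases at most. Kinetoplastid maxicircles typically carry long, repetitive non-coding regions, often running to kilobases, and different molecules may share them. Nextera also tends to under-sample very AT-rich DNA. At such regions an assembler may stop, collapse repeat copies or join the wrong flanks.

Could the reported structures therefore depend on the program? They could, because the reads lack the information needed to choose between them. One large circle might appear as several contigs, separate circles might be joined, and a contig ending in repeats might look closed. The blastn and contaminant screens establish mitochondrial origin, while coverage can flag a collapsed repeat without resolving it.

We will therefore trust gene order within unique, evenly covered stretches supported by read pairs. Genes on separate contigs will not be assumed to lie on separate molecules. We will inspect the assembly graph and compare a second assembler, although agreement could mean that both fail at the same repeat. Establishing whole molecules will require long reads spanning the repeats, or junction PCR together with Southern blots for size.

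Until then, we will report contig lengths and local gene linkages. The lengths will probably underestimate the real molecules, and the groupings may not represent complete maxicircles.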